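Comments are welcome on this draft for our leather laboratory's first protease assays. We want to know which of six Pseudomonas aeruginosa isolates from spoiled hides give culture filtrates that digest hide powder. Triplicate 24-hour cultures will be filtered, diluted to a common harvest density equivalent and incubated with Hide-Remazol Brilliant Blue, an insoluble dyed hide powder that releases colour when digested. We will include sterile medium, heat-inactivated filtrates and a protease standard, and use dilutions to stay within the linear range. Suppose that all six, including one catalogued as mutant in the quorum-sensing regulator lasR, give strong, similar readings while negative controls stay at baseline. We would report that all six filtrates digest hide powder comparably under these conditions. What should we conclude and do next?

The lasR isolate is the one that makes me pause, since LasR is known to drive production of elastase and other secreted proteases, and you might expect a weak filtrate. So could something besides digestion make it look like the other five?

Isolates differ in pigment, and blue pyocyanin could add absorbance near that of the released dye. But pyocyanin should largely survive heating, and the heat-inactivated filtrates stayed at baseline. Those same tubes argue against dye being leached by alkaline spent medium, while sterile medium covers spontaneous release. Growth on the powder during the assay is unlikely because the cells were filtered out.

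Could real differences have been flattened? Exhausting the powder would make unequal filtrates read alike, but your dilutions keep the readings in the linear range. A denser culture could compensate for poor secretion, but you have adjusted for harvest density. The mutant might have started secreting late and caught up by 24 hours, or it might use a different mixture of enzymes. Either is possible, yet neither contradicts a statement about what these filtrates do to hide powder.

That leaves the question of whether the catalogue is wrong. It could be, but the result hardly demands it. From general knowledge of this organism, some lasR alleles retain function, and some lasR-defective isolates keep making proteases through the Rhl system. Hide powder is also attacked by several proteases, so it is not a specific readout of LasR activity. Sequencing the gene or identifying the enzymes would matter if you claimed LasR-independent digestion, but you asked only which isolates give active filtrates, and neither test would change that answer.

None of these objections undermines the draft, and I am confident in its conclusion. Report that all six filtrates digest hide powder comparably under these conditions, showing the triplicate values and describing the one isolate as catalogued as a lasR mutant. Run the assays as planned and, if they come out this way, write them up with no added experiment.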